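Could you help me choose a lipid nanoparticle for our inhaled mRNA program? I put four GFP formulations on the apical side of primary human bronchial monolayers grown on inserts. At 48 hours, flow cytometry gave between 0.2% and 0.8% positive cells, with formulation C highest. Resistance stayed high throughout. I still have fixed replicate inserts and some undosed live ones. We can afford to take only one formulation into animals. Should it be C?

Picking C now could reward the particle that best transfects stray, unpolarized cells resting on the epithelium. They leave resistance unchanged, flow pools them with the sheet, and they could supply your entire signal.

Stain the fixed inserts for nuclei, ZO-1 and E-cadherin, and mount them with spacers. In preselected fields, take confocal stacks at steps of 1 µm or less, continuing past the highest cell. Outline the monolayer with GFP hidden, then view each positive in XZ and YZ. Integrated cells lie among their neighbors and share their junctional belt. Overlying cells sit above it. List doubtful cells separately.

Rank formulations by 100 × integrated positives / all integrated cells. About 100 integrated positives each gives ±20% relative counting precision, so close scores are ties.

Don't dismiss the overlying positives yet, because epithelia can expel cells after entry. Compare overlying cell numbers with undosed inserts, image earlier times and search apical washes for green cells. If positives start in the sheet and later rise, your 48-hour count undersells that formulation.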